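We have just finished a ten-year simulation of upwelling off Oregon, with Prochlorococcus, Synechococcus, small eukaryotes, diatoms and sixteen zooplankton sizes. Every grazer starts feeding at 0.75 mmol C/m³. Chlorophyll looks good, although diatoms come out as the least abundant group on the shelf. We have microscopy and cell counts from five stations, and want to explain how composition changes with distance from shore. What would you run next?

Rerun with a feeding threshold that increases with grazer size: T = 0.012·V^0.27 mmol C/m³, for volume V in µm³. Subtract T from each grazer's total preference-weighted prey, floor the result at zero, and compute ingestion from that.

Your uniform 0.75 probably shields the smallest cells, which then outcompete diatoms despite upwelling and believable chlorophyll. Another uniform value is unlikely to cure this. Scaled thresholds let small grazers crop those cells while diatoms accumulate. Evidence for the formula is limited, so hold everything else fixed and compare composition at your five stations.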